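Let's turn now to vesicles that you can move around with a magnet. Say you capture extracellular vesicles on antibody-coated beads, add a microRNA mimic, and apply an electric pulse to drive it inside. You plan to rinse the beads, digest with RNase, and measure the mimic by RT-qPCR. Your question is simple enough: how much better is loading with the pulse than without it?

You might assume that anything surviving RNase is inside a vesicle. But with HEK-293 vesicles on anti-CD81 magnetic polystyrene beads, duplex mimic sticks to the beads themselves, and some comes through the entire cleanup. Why it survives digestion is unsettled. The PCR counts it anyway, your unpulsed control reads high, and electroporation looks disappointing. With other beads or vesicles, treat this as a real possibility too.

Washing again or adding enzyme buys you very little. What you should do is block the beads before the cargo arrives. Give them poly(A) carrier RNA in electroporation buffer, starting with 25 micrograms per milliliter for five minutes at room temperature. Only then add mimic and pulse. After 45 minutes on ice in 5 millimolar EDTA, collect the beads, wash once with RNase A at 200 micrograms per milliliter in TE, and rotate in fresh RNase solution for twenty minutes at room temperature.

Take a second tube through every step, poly(A) included, but skip its pulse. Normalize both to U6, and report their ratio as your loading result.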